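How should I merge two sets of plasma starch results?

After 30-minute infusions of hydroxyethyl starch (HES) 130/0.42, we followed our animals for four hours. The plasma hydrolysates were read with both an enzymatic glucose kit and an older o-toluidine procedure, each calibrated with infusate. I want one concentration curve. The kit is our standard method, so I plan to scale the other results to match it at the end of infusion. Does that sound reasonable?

That curve would probably be about a fifth too low, peak included. Your anchor sample contains starch that has been undergoing cleavage and clearance for up to half an hour, and most of its rise in hydroxyethyl substitution has already occurred. The kit overlooks substituted glucose, whereas o-toluidine counts it. An o-toluidine excess of roughly 15–30% is therefore expected at the first draw and throughout your four hours. Being fairly steady, it can easily pass for a calibration offset.

Leave the o-toluidine concentrations unscaled and report them. To look for a true analytical offset, add infusate to ice-cold blank plasma, process it straight away, and run both assays. If they match there but diverge in dosed animals, the polymer has probably changed.

You can describe that change by calculating substitution as one minus the ratio of unsubstituted to total glucose. Compare the infusate with the first draw before examining later trends. The percentages above are only a guide from pigs given this product, so rely on your own paired readings.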